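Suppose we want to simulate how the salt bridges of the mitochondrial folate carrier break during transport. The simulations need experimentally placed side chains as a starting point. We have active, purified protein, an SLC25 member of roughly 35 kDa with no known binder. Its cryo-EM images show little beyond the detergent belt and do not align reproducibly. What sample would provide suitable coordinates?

The usual first move is a BRIL fusion plus Fab. Consider what averaging then does. Images are aligned largely on the marker, so a hinge rotating by θ radians displaces an atom at distance r by about rθ. At 40 Å, five degrees gives 3.5 Å, enough to erase side chains. Extra mass cannot reduce θ, and predicted helical junctions can still bend.

We therefore need a binder seated directly on the carrier. Shared folds allow us to borrow one: a nanobody grips uncoupling protein 1 between helices 4 and 5.

Provided our loop is similar in length, poorly conserved and functionally dispensable, replace it with the donor's whole epitope segment. Minimizing θ requires crossovers at superposed backbone positions, unchanged register, no linkers and the donor's neighboring support residues.

Now add mass. Give the nanobody TC-Nb4's Fab-contacting framework residues, bind NabFab, and brace its elbow with the anti-Fab nanobody.

Geometry does not guarantee success, and the evidence covers one target. Verify four-component coelution, wild-type expression and activity, and detail in the carrier's helices. Before simulating, remodel the native loop and treat it as uncertain.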